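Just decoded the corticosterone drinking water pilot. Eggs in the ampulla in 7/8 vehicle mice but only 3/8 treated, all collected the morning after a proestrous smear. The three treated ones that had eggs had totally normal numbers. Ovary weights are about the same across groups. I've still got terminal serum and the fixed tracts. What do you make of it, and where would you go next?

It looks like an all-or-none effect on normally timed ovulation, most likely a blocked or delayed LH surge. Normal egg numbers in the ovulators and similar ovary weights argue against poor follicle growth. It's only a lead, though, as 7/8 versus 3/8 gives a two-sided Fisher's p of about 0.12. Corticosterone can also disrupt cycles, making a proestrous smear misleading.

I'd go in this order:

1. Have the ovaries and whole oviducts serially sectioned and read blind. Stressed mice occasionally have eggs beyond an empty ampulla, apparently from early ovulation, though corticosterone alone may not do this. Large unruptured follicles without new corpora lutea support a missing or late surge. Fresh corpora lutea mean early ovulation or missed eggs, luteinized follicles with trapped oocytes mean failed rupture, and no mature follicles suggests misstaging or poor growth.
2. Check uterine and, if included, vaginal histology to confirm stage and estrogen exposure.
3. Use the serum for corticosterone, then progesterone, remembering that morning levels can understate overnight intake. Skip LH, since the surge would be over.
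4. Repeat with about 18 per group, tracking cycles and water intake. In habituated mice, take hourly tail-tip LH from two hours before lights-off until four hours after, then record egg number and position next morning. Tease open both oviducts completely before scoring a zero.

If surges and eggs are both absent, give a separate group 5 IU hCG on proestrous afternoon. Restored ovulation would place the fault upstream of the ovary, and a GnRH challenge would then help separate pituitary from hypothalamus.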